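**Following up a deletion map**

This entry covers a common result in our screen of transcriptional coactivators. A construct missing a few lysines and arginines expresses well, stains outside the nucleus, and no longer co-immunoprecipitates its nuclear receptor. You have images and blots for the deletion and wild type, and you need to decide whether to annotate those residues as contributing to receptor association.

1. Do not infer an import-only role from rescue with an added nuclear localization signal. Even a distant one might substitute in binding, although this mechanism is untested.
2. Locate the native motif's four-residue classical monopartite core, because importin tolerates changes at its third position.
3. Make alanine and milder substitutions there, adding no signal, so that nothing extra can mask a defect.
4. Verify nuclear staining, then repeat the co-IP with both original controls. Association lost despite nuclear localization indicates a role beyond import. Retained association leaves the basic residues' role open.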